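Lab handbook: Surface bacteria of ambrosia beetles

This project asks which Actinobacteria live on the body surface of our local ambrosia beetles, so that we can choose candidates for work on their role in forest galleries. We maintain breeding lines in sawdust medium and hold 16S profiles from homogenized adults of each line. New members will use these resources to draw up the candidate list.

Base the list on surface samples from beetles preserved in the forest, and treat the existing profiles as leads.

1. Preserve young and old adults from several independent galleries on collection. Reared insects can acquire bacteria that wild ones lack, even when a related genus keeps its native strains.
2. Extract dissected cuticle and gut separately. Homogenates mix them, and close bacterial relatives from both sites can share a 97% 16S cluster.
3. Sequence without culturing, which can magnify rare strains. Include blanks to judge traces, remembering that clean blanks cannot exclude colonization during rearing.
4. Accept bacteria found consistently on wild cuticles. Mark those seen only in reared or homogenized beetles as unknown, because their origin or location is unresolved.
5. Score absence when adequately sampled wild cuticles are negative. Report any positive reared cuticles as probable laboratory acquisition.
6. Resample lines founded from those galleries after rearing. These precautions rest on limited evidence from fungus-farming ants, so this comparison checks whether our beetles gain bacteria too.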